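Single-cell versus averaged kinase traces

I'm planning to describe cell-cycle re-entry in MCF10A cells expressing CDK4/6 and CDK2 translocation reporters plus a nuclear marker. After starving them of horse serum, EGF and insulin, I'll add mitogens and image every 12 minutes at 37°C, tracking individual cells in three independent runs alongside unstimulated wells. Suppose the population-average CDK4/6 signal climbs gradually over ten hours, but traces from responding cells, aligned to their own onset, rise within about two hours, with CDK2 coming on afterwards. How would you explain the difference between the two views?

I'll start by comparing the timescales. Each responding cell rises in about two hours, while the average takes ten. If cells begin rising at times spread over roughly eight hours, only about a quarter of the responders are mid-rise at a typical moment, and the rest are either still off or already on. Averaging those traces gives a gradual ramp, with non-responders lowering its height.

Could the measurement manufacture the fast rise? Imaging every 12 minutes gives me about ten intervals across it, and translocation reporters redistribute over minutes to tens of minutes, so it is adequately resolved. Aligning to onset can sharpen a noisy threshold crossing, but it would hardly turn a ten-hour ramp into a sustained two-hour transition visible in individual traces. Reporter saturation could clip the top of the rise, so I would not equate the plateau with maximal kinase activity, but it would not account for widely differing onset times. The CDK4/6 reporter can also pick up some CDK2 activity, yet CDK2 comes on afterwards and so is unlikely to drive the initial rise.

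I also wonder about the cell line, since MCF10A lacks p16 and p15. Losing those inhibitors could shift the activation threshold or shorten the delay compared with other cells. However, MCF10A still arrests without mitogens, which the unstimulated wells will check, and both views come from the very same cells. The genotype limits how far I would generalise the exact timings, but cannot explain the difference between the views.

I would explain the result as relatively rapid CDK4/6 activation in each responding cell after a variable delay, followed by CDK2 activation. The ten-hour climb mainly reflects the accumulating fraction of cells that have switched on. I would report the distribution of onset times, the aligned rise time, the lag to CDK2 and the fraction responding.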